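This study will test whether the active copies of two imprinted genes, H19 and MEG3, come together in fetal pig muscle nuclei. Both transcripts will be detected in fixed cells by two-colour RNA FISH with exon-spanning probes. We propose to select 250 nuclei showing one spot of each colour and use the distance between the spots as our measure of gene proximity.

That distance cannot serve as proposed. MEG3 spots stay near their gene here, but about three quarters of single H19 spots lie away from both loci. We will add DNA FISH for each gene and trial an intron-only H19 probe in 50–100 nuclei. We hope it will mark the active allele, but will reject it if its spots resist RNase or adjoin their locus clearly less often than MEG3's do. If it passes, we will measure between the tagged DNA signals. Otherwise, we will report only the spacing of RNA signals.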